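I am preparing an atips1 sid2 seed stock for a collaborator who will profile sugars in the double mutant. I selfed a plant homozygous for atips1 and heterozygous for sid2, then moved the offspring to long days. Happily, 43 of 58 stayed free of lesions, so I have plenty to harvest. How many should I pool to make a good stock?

Most people would pool the healthiest plants, trusting that a recessive suppressor must be homozygous to work. In atips1, however, a single sid2 allele prevents lesions, which fits your clean majority. About two thirds of those plants should be heterozygous, and their seed would put functional SID2 and dying leaves into your collaborator's sugar profiles.

Genotype the clean plants first, expecting roughly 14 sid2 homozygotes. Harvest only those, bagging each separately. Before shipping, confirm that a sample of each lot stays clean under conditions that give atips1 controls lesions.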